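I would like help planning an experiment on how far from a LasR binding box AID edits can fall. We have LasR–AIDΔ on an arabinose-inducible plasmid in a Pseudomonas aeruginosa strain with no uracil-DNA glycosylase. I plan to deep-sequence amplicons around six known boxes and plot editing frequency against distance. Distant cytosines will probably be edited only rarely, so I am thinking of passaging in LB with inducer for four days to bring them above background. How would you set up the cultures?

The change that matters most is to stop after one day. Four days sounds sensible because daughter cells inherit edits, but in this system bulk editing at target promoters tops out at around 24 h and is lower after more induction and passaging. With less signal, rarely edited positions could slip below background, and the enzyme's reach would look shorter than it is.

Here is the plan I would follow.

1. Start three independent cultures in LB with the antibiotic for your plasmid. Grow a matched control that expresses AIDΔ without LasR, to give you the background at each cytosine.

2. When the OD600 reaches 1.0, add arabinose to 0.4% and 3OC12-HSL to 20 μM. Shake at 37 °C.

3. At 12 h, dilute each culture fivefold into fresh LB containing antibiotic, arabinose and 3OC12-HSL. This is one workable regime, and the fresh medium will not stave off the later decline.

4. At 24 h, pellet all the cultures and extract genomic DNA.

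5. Amplify the six regions and Sanger-sequence the bulk products for a quick look at which are edited. A known box can yield nothing, so a blank region is no reason to extend the induction.

6. Deep-sequence the amplicons. At each position, divide the reads showing C-to-T, or G-to-A for the opposite strand, by the total reads, and subtract the control frequency.

7. Plot these values against distance from the centre of each box. Report the farthest position that exceeds background in all three cultures, together with your detection limit.

If you later move to AID732 or another medium, the peak may shift, so first compare 12, 24, 36 and 48 h at two or three well-edited boxes. For the construct you have now, run two 12 h rounds and make the libraries from those cells.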